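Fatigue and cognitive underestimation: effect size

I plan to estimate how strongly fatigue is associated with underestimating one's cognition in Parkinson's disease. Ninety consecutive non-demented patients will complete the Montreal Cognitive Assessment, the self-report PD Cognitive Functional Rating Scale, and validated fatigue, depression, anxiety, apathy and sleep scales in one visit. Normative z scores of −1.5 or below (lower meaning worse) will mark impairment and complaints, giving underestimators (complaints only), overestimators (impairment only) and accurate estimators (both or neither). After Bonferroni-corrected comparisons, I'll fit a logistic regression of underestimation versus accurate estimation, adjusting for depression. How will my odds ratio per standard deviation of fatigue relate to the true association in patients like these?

Consider the visit as a fatigued patient experiences it: travelling, waiting, and then working through several scales while medication may be wearing off. If the MoCA comes last, a lost point or two could move someone with complaints from underestimator to accurate estimator, weakening your association. That only affects people near the cut-off, though, and the test takes about ten minutes. Giving it first, in the usual on state, should keep this small.

Your accurate group also combines unimpaired people without complaints and impaired people with them, and the latter may well be fatigued. As a rough illustration, suppose everyone with complaints averages 0.8 standard deviations more fatigue, and such patients make up a fifth of the accurate group. An odds ratio of about 2.2 against unimpaired non-complainers would become about 1.9 against the pooled group. Erasing the association would require impaired complainers to dominate that group or be exceptionally fatigued, which is unlikely in non-demented patients at a −1.5 threshold. Pooling is also part of the contrast you chose to estimate. You can show its influence by repeating the model among patients with normal MoCA scores.

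Finally, the same person rates both fatigue and cognition in one sitting, so a discouraging day could worsen both ratings. Adjusting for depression should absorb some of this, and a lasting tendency to judge oneself harshly is part of the underestimation you want to study. It limits causal interpretation more than it undermines the association.

I would expect your odds ratio to approximate the true depression-adjusted association for the groups as defined, with no large built-in distortion. With perhaps 20–30 underestimators, the interval will be broad, roughly 1.2 to 3.5 around an estimate of 2. Describe the outcome as underestimation relative to the MoCA, since a normal screen does not exclude subtle real deficits.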